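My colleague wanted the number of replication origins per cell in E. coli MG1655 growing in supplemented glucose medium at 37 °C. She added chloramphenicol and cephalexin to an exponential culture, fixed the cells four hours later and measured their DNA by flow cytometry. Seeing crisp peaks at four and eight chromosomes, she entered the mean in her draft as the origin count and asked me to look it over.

That mean is an upper bound and could be roughly a quarter too high. Chloramphenicol halts translation promptly but permits initiation for longer than rifampicin does. The additional rounds finish, so crisp peaks cannot rule them out, and waiting longer will not help. She should repeat with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, then average the chromosome numbers, weighted by cell fraction. Because evidence from different labs is mixed, she should also give half of that culture her original treatment and compare the means.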